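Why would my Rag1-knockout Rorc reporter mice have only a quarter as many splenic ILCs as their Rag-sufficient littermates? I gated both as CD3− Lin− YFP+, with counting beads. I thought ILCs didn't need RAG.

You're right that ILCs don't need RAG. My bet is that T cells are inflating the count in your Rag-sufficient mice. If this is a Rorc-Cre fate map, essentially every αβ T cell is YFP+, having expressed RORγt in the thymus. They outnumber splenic ILCs so heavily that even a fraction of a percent staining weakly for CD3 can dominate your gate. The knockouts have none to leak in. Adding TCRβ alone may not fix it, because T cells downregulate it together with CD3, whereas CD5 stays high.

First, plot CD3 against YFP in your existing files and see whether the gated cells are the tail of the T cell cloud. Then restain both genotypes, adding TCRβ, TCRγδ, CD127 and intracellular CD3ε, with CD5 in a bright channel of its own. Fix with 2% formaldehyde before permeabilising to retain YFP. Count only the CD5-negative cells in each mouse's gate, setting the boundary with a fluorescence-minus-one control and the sample's own T cells. The knockout gate should have essentially no CD5+ cells. If the gap closes after those exclusions, you have your answer. Don't exclude CD4, since many LTi-like ILC3s express it.

Stain equal cell numbers too, because a whole normal spleen consumes much more lineage antibody than a small Rag1-knockout one. Check that your bead calculation accounts for the fraction of each spleen stained.

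If the gap survives, it could be real, since Rag-deficient spleens lack normal white pulp. Confirm it by counting RORγt protein-positive ILC3s, with gut lamina propria for comparison.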